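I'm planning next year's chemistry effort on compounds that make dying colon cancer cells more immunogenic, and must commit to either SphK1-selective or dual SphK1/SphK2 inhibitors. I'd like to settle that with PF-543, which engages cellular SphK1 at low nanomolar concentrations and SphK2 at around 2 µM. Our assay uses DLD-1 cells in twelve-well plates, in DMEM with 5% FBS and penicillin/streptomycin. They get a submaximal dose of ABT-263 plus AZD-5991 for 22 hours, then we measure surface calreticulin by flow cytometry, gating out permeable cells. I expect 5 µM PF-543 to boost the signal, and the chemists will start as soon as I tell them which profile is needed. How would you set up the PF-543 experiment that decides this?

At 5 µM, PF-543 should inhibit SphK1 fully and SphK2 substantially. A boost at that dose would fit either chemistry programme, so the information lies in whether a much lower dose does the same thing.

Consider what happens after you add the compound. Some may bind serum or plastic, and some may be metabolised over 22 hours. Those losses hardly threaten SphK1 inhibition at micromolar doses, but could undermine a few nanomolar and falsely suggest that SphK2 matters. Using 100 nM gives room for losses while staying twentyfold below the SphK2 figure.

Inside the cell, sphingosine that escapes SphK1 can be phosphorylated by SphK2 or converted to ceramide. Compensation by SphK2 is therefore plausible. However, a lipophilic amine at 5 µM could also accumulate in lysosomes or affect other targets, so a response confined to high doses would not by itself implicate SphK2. Serum also supplies sphingosine-1-phosphate, the very product you are trying to withdraw. Would having it in every well make it harmless? It would not, because a constant supply can substitute for what the inhibited cells stop making and so shrink the difference you want to measure. Your 100 nM wells could look inactive with SphK1 fully blocked, and depleting SphK2 would leave that supply untouched. Whether 5% FBS provides enough to do this cannot be worked out from the numbers given, but comparing sera will show whether the medium matters.

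After the cells attach, rinse them and give all treatments in 5% delipidated FBS, with a parallel set in ordinary FBS. Compare vehicle, 100 nM and 5 µM PF-543, with and without the death stimulus, in three independent experiments. Lipid removal may sensitise the cells, so make sure the stimulus leaves room for an increase in each medium.

Let the delipidated arm decide. Enhancement at 100 nM supports SphK1-selective chemistry under these conditions, whatever dose ordinary serum requires. Consider dual chemistry only if the micromolar requirement persists without serum lipids and SphK2 depletion confirms the target. I am fairly confident in that test, and the chemists should wait for it.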